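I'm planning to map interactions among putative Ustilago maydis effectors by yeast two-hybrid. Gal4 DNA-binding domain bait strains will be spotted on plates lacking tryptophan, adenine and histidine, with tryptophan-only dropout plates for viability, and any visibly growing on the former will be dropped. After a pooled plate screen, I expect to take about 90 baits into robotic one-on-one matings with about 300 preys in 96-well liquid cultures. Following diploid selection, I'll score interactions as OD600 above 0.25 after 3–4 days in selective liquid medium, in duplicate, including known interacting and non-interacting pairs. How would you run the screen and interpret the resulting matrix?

Your reader measures turbidity, so anything that allows a few divisions can look like an interaction. If a well starts at roughly OD600 0.03, just three doublings bring it to your threshold. A weakly autoactivating bait could manage that in four days, helped by carried-over nutrients, while leaving only a faint film that you would pass on agar. The gap widens if your liquid medium selects for histidine alone, because the plate test also demanded adenine independence.

This is likely to matter for some of your 90 baits, since the pooled screen itself favours those that grow without a real partner. Each could contribute up to 300 false positives, potentially outnumbering all the true interactions. They would repeat in duplicate, and your known non-interacting pairs would not expose them because the background belongs to each bait. Preys can also activate reporters, though less often, and yours have not been checked.

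Before the full screen, mate every bait with empty prey vector and every prey with empty bait vector, using the exact liquid protocol, inoculum and reading time. Drop those that grow, or titrate 3-aminotriazole to suppress their HIS3 background. Keep these controls in the screen, dilute or wash the diploids before selection, and confirm mating by growth without tryptophan and leucine.

Expect an uncorrected matrix to contain some nearly solid bait rows, and treat those as autoactivation rather than effector hubs. Count a pair only when both duplicates exceed 0.25 and clearly exceed both partners' empty-vector values, then confirm priority pairs by co-immunoprecipitation.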